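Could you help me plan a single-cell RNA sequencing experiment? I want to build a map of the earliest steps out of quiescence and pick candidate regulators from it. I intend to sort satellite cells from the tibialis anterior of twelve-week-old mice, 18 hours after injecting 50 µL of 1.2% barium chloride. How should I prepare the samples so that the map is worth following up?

Inject 10 µL instead. At 18 hours, 50 µL leaves far fewer detectable satellite cells, so your map would describe a heavily depleted population, however well such muscles later regenerate. Expect to lose about half even with 10 µL, and interpret the map as describing those that remain.

Small injections can spare patches whose cells may still be resting, and sorting mixes them in. Section companion muscles at several levels, scoring damaged and spared areas separately. Include uninjured controls and record absolute yields. Once coverage is good at 10 µL, go ahead and sequence.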